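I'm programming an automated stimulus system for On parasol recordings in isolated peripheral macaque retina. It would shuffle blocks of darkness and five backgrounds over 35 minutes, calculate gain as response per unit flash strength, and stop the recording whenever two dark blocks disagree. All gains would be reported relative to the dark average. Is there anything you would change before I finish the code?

Compare dark gain before and after light before you let it stop a recording. In this macaque preparation, On parasol gain dips slightly below its peak in darkness, and backgrounds leave the dip smaller. Shuffling gives your dark blocks different histories, which the software could read as drift.

Use fresh tissue and two or three fixed flash strengths. Program a dark measurement, 35 minutes of darkness, and another dark measurement. Follow with a reference at 0.05 photoisomerizations per rod per second, your shuffled series, and both reference and darkness again.

If nothing moves beyond trial variability, keep your design. If the reference moves, or darkness moves before light, wait, retest and discard lasting shifts. If only darkness after light moves, try placing all dark blocks first, normalizing to them, and tying the stop rule to the reference.

"Can I count on that fixing it?" the scientist asked.

"No. Gain on that background is reproducible, but the reordered schedule is only the first remedy to try. Run the pilot with automatic stopping off, and enable it once reference visits agree."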